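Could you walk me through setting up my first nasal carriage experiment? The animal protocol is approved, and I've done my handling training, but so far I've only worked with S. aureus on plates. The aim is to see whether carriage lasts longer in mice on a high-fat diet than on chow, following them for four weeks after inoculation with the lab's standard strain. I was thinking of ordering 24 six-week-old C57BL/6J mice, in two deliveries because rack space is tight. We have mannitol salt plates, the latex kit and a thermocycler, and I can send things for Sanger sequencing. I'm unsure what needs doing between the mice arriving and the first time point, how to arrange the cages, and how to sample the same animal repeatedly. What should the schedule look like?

Plan on about 13 weeks per delivery: one to acclimate, eight on diet and four of follow-up. Put both diets in each delivery so that batch isn't confounded with diet. I'd use males, which gain weight more reliably, randomized on arrival into four cages of three per delivery, two per diet. Cagemates share bacteria, so four cages per diet makes this a pilot for large effects.

During week one, ear-mark and weigh the mice, and culture nasal swabs and feces from each delivery, freezing any isolates. Mice can arrive carrying S. aureus, which would look like lasting carriage and may keep your strain out. Ask the vendor for animals free of it. Then start the diets, typically 60% of calories from fat versus chow, and weigh weekly. A matched low-fat diet is the better control if you want to isolate fat from fiber. Screen again the week before inoculation, and replace or exclude positive cages. Screening can miss carriers, so if space allows, add two PBS-dosed mice per delivery in their own cage.

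On day 0, give washed bacteria in PBS, typically 10^7 to 10^8 CFU in 10 µL split between the nostrils, under light isoflurane as your protocol allows. Larger volumes reach the lungs. Work out your OD-to-CFU conversion beforehand, plate the inoculum to confirm the dose, and check the mice daily for the first few days.

Sample on days 1, 3, 7, 10, 14, 21 and 28. Wipe the outer nares with a moistened fine swab for a fixed number of turns, vortex it in 200 µL PBS, and plate neat and diluted. Collect feces too, and change gloves between cages. On day 28, culture homogenized nasal tissue, which catches carriage that swabs miss.

Read plates at 48 hours. Resident staphylococci can also turn mannitol salt yellow, so confirm colonies by latex. Sanger sequence the spa PCR product from several colonies in each mouse's last positive sample, alongside your stock and any screening isolates. Use spa because residents can share your strain's multilocus sequence type (MLST), and count only matching colonies as yours.

Define clearance in advance as two consecutive negatives, and account for cage and delivery in the analysis. If you can, rehearse on a few spare mice during the diet period, since many lab strains clear within two weeks and you may want denser early sampling.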